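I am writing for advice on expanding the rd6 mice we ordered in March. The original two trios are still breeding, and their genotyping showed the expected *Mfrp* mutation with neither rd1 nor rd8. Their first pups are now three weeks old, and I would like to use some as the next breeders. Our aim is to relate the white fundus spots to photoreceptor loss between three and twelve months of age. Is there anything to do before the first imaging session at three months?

Yes, test all six founders and any prospective breeders for *Pde6b* rd10 now. It can accompany purchased rd6, although its prevalence is unknown, and rd1 genotyping misses it. Amplify exon 13, Sanger sequence c.1678C>T, and breed only animals showing C alone on the coding strand. Otherwise, carrier pairs will give you about a quarter homozygotes, which still develop white spots but lose their outer nuclear layer by six weeks, exaggerating the effect of MFRP loss. Also bring OCT forward to four and six weeks, when detachment or marked thinning in some pups can flag mutations you have not tested for.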